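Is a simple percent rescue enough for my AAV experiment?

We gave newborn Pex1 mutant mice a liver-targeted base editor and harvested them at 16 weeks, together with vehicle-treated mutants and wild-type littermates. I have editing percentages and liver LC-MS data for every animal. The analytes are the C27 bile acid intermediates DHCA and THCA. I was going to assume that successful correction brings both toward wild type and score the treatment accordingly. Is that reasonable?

Go ahead and calculate 100 × (vehicle − treated) / (vehicle − wild type) for each intermediate, expecting values near 100% if the liver is well corrected. Use group means, confirm that the two control groups separate, and bootstrap the animals within groups for a confidence interval.

The assumption that a corrected liver clears an accumulated lipid becomes unreliable when the assayed pool has other sources or its own turnover. C26:0-lysophosphatidylcholine is the example to remember. It depends on phospholipid remodeling and possibly on uncorrected tissues, and it can stay elevated in liver for months after total C26:0 there has fallen.

You are measuring hepatic DHCA and THCA, however. Hepatocytes make these from cholesterol, and hepatocyte peroxisomes shorten them into mature bile acids. Both production and processing take place in the cells you targeted, so the straightforward reading holds.

Plot each animal's concentrations against its editing percentage as a consistency check. If the intermediates remain high and the assay controls pass, suspect inadequate correction.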